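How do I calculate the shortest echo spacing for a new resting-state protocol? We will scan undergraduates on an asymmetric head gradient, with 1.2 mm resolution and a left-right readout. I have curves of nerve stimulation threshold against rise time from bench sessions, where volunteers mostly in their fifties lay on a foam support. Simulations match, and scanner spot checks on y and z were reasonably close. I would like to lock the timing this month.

Your echo spacing depends on the x threshold curve, which you need to remeasure in the scanner first. That axis can stimulate the face, and its threshold rises especially steeply with age and footward displacement, perhaps 20 mT/m per centimeter. Older volunteers lying slightly too far out can thus inflate it beyond a 20% margin, whatever y, z and simulations show. That slope comes from one coil, so check yours.

Put 20–30 undergraduate-aged volunteers in the real RF coil at the deepest working insertion, and measure glabella offset from isocenter on localizers. Find first sensation at several rise times, then repeat 2 and 4 cm footward.

Including nonresponders, fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, with zero-to-peak rise time τ, amplitude G, and mean-centered age and offset φₖ. Setting the logit to zero gives the median curve. Evaluate it for young, fully inserted participants and apply your margin.

Then, among trapezoids beneath that limit with enough area for 1.2 mm, choose the one minimizing echo spacing, which is 2τ plus the flat-top duration.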